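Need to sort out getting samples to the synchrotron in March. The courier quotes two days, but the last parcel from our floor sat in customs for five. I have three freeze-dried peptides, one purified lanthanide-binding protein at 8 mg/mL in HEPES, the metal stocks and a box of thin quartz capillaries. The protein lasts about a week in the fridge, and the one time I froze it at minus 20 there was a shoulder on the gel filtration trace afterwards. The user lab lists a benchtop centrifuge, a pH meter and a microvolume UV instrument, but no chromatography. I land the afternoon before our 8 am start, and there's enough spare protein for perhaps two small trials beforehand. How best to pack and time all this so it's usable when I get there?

I'd courier the peptides and metal stocks two to three weeks ahead and carry the protein chilled, since a customs delay would use up most of its life. Ask the user office now about receipt, import paperwork and sample approval, and have your shipping office classify the stocks, as nitrates or acidic solutions may be dangerous goods.

Run the final gel filtration one or two days before flying. Pack screw-cap aliquots with gel packs, insulated from anything frozen, and check the airline's rules on samples and coolant. Bring about 100 mL of that column buffer for blanks. Send the peptides sealed with desiccant and the capillaries in their padded case, and ask whether the beamline has spares.

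Spend one trial on flash-freezing 20 to 50 µL in liquid nitrogen, which is often much gentler than slow freezing at minus 20. Thaw quickly and check by gel filtration. If the shoulder returns, use the second to try 5 to 10% glycerol. If either works, ship a backup and matching buffer on dry ice with a courier that replenishes it. That also becomes your main route if carrying isn't permitted.

Arrange fridge access for the afternoon you land. Next morning, spin the protein for ten minutes at top speed, cold if possible, and recheck A280. Measure it first, at three concentrations, watching for a low-q upturn from aggregates.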